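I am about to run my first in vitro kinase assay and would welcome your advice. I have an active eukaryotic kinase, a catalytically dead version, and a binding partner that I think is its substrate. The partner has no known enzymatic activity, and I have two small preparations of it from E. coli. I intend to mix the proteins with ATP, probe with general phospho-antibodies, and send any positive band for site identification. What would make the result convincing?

Build the experiment around a before-and-after comparison within a single preparation. Your partner protein may already bear phosphoserine, phosphothreonine and phosphotyrosine from the bacterium's kinases, despite having no activity itself. A positive band and a convincing site list could therefore arise with no contribution from your enzyme.

1. Choose one preparation, or pool the two before aliquoting. Their phosphate content may differ, and phosphatase inhibitors used in purification may preserve it.

2. Characterise that material untreated, by blot and by mass spectrometry with all three modifications allowed. This is the step that matters most. Check each band, as the lowest may be phosphorylated too. Take a signal seriously: phosphopeptides or a drop after phosphatase show it is genuine. The evidence for this background is narrow, so yours may well be clean, in which case the usual controls are sufficient.

3. Regard dephosphorylation as optional and in need of verification. Even a raised dose of lambda phosphatase may only weaken the signal, and alkaline phosphatases may not shift it. What remains can still be phosphate. Get rid of the phosphatase, or block it, before continuing.

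4. Assemble a full reaction and controls with no partner, no kinase and dead kinase. Use gamma-labelled radioactive ATP if you can, because anything attached in the bacteria then stays invisible.

5. For an antibody readout, also include a tube without ATP. Measure phospho-signal P below saturation and partner amount S in each lane. The gain is (P/S) for the full reaction minus (P/S) for the no-kinase control. Believe it only if it recurs and requires ATP and the active enzyme.

6. Send untreated and reacted protein to the facility together. Your candidates are the sites that arise or intensify, and mutating them should diminish new incorporation. Draw no conclusions about unsequenced regions. Sites present from the outset are not evidence of regulation in the native organism, even with a good prediction score.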